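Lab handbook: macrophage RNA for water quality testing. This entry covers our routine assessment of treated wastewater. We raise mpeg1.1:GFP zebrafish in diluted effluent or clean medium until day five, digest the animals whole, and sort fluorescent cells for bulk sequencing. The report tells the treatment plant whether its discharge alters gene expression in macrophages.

1. Use fish that also carry red *mfap4*. Larval NK-like cells, dendritic-like cells, metaphocytes and neutrophils make *mpeg1.1* themselves, so GFP and autofluorescence gates retain them.
2. Collect live double-positive singlets, because otherwise a shifted cell mixture can mimic gene regulation.
3. Validate this untested gate by qPCR. Expect less *gata3*, *flt3*, *cldnh* and *lyz* than in total GFP-positive cells. Watch *flt3*, since dendritic-like cells may carry both colors.
4. Count leftover contaminants by in situ hybridization, because rechecking GFP cannot establish identity.
5. Report unvalidated samples as "mpeg1.1-positive cells," since that is all they establish.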